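Live imaging of cultured cells can tell us whether resting protects them from stress. You label cells as resting or cycling, stress them, and compare survival. But stress sends many cycling cells into rest. These converts survive better, lift their original group's average, and make the protection look slight.

Now take a catalogue of yeast transcripts that supposedly accumulate when one nuclease is lost. Some entries fail that test, possibly because they were misclassified. Average the DNA packaging over the whole list, and they contribute a dip that confirmed members lack. In both cases, one label covers members that behave differently.

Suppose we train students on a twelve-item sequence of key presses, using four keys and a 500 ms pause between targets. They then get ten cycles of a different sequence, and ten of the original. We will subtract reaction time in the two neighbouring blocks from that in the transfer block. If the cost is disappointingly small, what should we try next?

Notice that we have given ten successive cycles one label, while the participant is free to change. Whenever affected and unaffected members share an average, the effect is diluted. Our late transfer trials resemble the converted cells, and our early return trials resemble the doubtful catalogue entries, filed as baseline without behaving like it. We could wrongly conclude that little was learned.

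Gaze evidence suggests that people start adapting within two or three cycles, and need about as long to readjust. So our contrast probably shrinks from both sides, though by how many milliseconds is unknown.

Before recruiting anyone else, plot median correct reaction time for every cycle. Fix a window of two cycles beforehand, skipping the first two transfer trials, and subtract the final training cycles to get the initial cost. Keep the later trials, since early minus late transfer measures adaptation, once corrected for drift during training. Then score recovery in the return block separately.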